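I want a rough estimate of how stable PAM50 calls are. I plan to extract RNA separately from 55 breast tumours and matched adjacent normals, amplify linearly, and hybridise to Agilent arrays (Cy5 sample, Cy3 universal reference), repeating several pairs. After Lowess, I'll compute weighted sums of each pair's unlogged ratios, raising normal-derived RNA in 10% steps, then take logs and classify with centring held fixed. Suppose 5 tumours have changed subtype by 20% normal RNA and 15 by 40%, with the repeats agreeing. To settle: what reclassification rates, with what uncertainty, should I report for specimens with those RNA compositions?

The mixing weights are fractions of RNA, which need not equal fractions of cells. Tumour cells often yield more RNA than stromal or fat cells, so these mixtures could mislead if I read them as histological cellularity. My question is about RNA composition, though, so yield per cell drops out. With linear amplification and a common reference, weighted sums of unlogged ratios should approximate a physical RNA mixture well enough for a rough estimate.

The rates to report, with 95% Wilson intervals, are as follows.

By 20% normal-derived RNA, 5 of 55 tumours change subtype, or about 9% (4–20%).

By 40% normal-derived RNA, 15 of 55 change subtype, or about 27% (17–40%).

Agreement between repeats suggests that technical noise contributes little, but repeats add no independent tumours, so the denominator stays at 55. I'll describe these as computed rates for adjacent-normal RNA added to each tumour as sampled, with roughly one call in eleven changing by 20% and one in four by 40%.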